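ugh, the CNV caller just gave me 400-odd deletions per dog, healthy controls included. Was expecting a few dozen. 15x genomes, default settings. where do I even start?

Start by checking how many of the deletions are shared between dogs, because there may be nothing wrong. A healthy dog has hundreds to thousands of deletions relative to the reference, depending on the size cutoff. A few dozen sounds more like an array result, or a list already filtered to large or rare events.

Merge the calls at 50% reciprocal overlap, plot their sizes and count the carriers of each. Then work through these in order:

1. Mostly small, shared calls suggest normal variation. Peaks near 200 bp and 6 kb are typical of polymorphic SINEs and LINEs, which dogs have in abundance. Filter by frequency and the size you care about.
2. Calls in nearly every dog, clustered at gaps, repeats or chromosome ends, suggest reference or mapping problems. Exclude gaps, poorly mappable regions and unplaced scaffolds. CanFam3.1 has many gaps at GC-rich promoters, so check which assembly you used. Analyse the X separately with the right ploidy for males.
3. Shallow, mostly private calls that track GC content or library batch suggest noisy depth. If your caller is depth-based, check GC correction, try 1 kb bins and require about five consecutive bins.

Before rerunning anything, look at 20 random calls in IGV beside a dog without the call. At 15x, a real heterozygous deletion drops to around 7 or 8x, has no heterozygous SNPs inside, and often has split reads or widely spaced pairs at its edges. A homozygous one should be nearly empty.

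If most look real, keep the calls and move on. If not, run a second caller that uses different evidence, such as Manta or Delly alongside a depth caller, and prioritise the calls they agree on.

If you're after a disease variant, genotype the merged sites in every dog before comparing cases with controls. Otherwise a call that was simply missed in the controls will look specific to your cases.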